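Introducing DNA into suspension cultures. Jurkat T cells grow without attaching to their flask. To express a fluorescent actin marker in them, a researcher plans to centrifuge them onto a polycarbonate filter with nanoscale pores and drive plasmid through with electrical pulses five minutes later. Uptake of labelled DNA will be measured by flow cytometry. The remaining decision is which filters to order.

Pore size alone is an insufficient guide, because centrifugation does not guarantee a seal. In INS-1 beta cells pulsed this promptly, bare and PVP-coated polycarbonate deliver very little, and fibronectin appears no better. Alumina delivers far more, probably by encouraging early adhesion. Whether Jurkat cells behave similarly must be tested.

Order filters with 200 nm pores and about 0.6% porosity, and coat some with 12 nm of alumina by atomic layer deposition at 90 °C. Compare these with the other candidate surfaces at the intended five-minute delay. On each, spin about 2,700 cells/mm² at 200g for one minute, and place the filter on 0.2 mg/ml labelled plasmid in water. Begin with two 40-second trains of 28 V, 200 µs pulses at 40 Hz, using electrodes 0.5 mm apart.

Measure uptake immediately against untreated cells and cells pulsed without DNA. Reseed known numbers, then determine expression and absolute counts at 48 hours, since strong delivery can cost cells. Settle the surface before raising the voltage.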